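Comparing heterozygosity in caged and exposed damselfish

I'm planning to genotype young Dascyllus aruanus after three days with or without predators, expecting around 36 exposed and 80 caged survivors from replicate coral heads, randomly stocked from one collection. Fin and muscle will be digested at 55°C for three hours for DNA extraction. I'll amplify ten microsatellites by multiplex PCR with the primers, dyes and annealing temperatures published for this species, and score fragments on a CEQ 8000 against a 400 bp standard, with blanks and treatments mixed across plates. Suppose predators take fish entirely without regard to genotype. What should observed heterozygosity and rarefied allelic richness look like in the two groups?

The unequal sample sizes stand out, because 80 fish will usually reveal more rare microsatellite alleles than 36. Rarefying both groups to the same number of gene copies, at most 72 per locus, removes that advantage. Observed heterozygosity is a proportion, so the smaller sample makes it noisier without biasing it.

With random stocking and genotype-blind predation, both groups are random samples of one collection. Observed heterozygosity and rarefied allelic richness should therefore be about the same in each. Expect chance differences of roughly 0.02 to 0.05 in mean heterozygosity, with individual loci varying in either direction and no systematic advantage for caged or exposed fish.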